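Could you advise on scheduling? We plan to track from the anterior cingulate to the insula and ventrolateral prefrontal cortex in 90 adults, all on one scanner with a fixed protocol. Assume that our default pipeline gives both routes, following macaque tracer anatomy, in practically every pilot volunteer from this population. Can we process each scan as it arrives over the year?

Differences between sites are the usual concern, but you have one scanner and one protocol.

What catches my eye is that you are following slender pathways across much larger ones. When the larger signal dominates enough to steer the tracking, the smaller pathway vanishes. In deep frontal white matter, front-to-back bundles often erase your two routes in this way. Recovering them by dividing each direction's amplitude by its across-subject standard deviation would mean waiting for a cohort.

However, that correction is for routes that go missing, and your pipeline finds them reliably and in the right place. Reweighting should be skipped in that case, so nobody's analysis depends on anybody else's scan. Fix your software version and settings, track each participant on arrival with unmodified orientation distributions, and run the group statistics at the end.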